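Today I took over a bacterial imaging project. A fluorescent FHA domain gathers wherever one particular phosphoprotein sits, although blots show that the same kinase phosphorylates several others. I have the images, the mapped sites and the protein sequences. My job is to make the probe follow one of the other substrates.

Most people would start by exchanging the +3 residues. But even a whole motif swap may leave the old target recruiting and the new one dark, because binding can involve a second surface. I will model both complete phosphoproteins with the domain, pick contacts unique to the current target, and mutate them in substrate, probe and both, checking phosphorylation, probe level and aggregates. The current target might also just offer the most accessible phosphothreonine, which I will suspect if domains with different preferences all follow it. Evidence here is thin, so I won't promise a switch.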